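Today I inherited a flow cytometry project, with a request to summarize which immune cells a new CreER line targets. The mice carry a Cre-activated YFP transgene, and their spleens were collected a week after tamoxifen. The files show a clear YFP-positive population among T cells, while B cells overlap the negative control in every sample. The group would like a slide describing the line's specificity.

I should validate this YFP reporter in B cells before calling the driver T-cell-specific. Recombined B cells that barely express the transgene would fall in my negative gate every time. I will pair the reporter with an established B cell driver, such as Cd19-Cre, and use identical preparation and cytometer settings. If those cells remain dark, our negatives mean little. I will also repeat our induction unchanged with a validated reporter at another locus. For now, my slide will say that YFP was detected in T cells and B cell recombination is unresolved.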